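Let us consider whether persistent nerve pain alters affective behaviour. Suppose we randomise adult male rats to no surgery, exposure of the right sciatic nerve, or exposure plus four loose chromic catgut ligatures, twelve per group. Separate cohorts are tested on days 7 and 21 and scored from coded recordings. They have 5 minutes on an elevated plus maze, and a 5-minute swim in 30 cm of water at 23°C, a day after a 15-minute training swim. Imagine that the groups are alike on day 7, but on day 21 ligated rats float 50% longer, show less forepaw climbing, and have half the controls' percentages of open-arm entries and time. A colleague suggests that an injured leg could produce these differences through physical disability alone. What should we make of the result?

Your colleague's concern is reasonable, because ligation causes guarding and weakness of the paw, and both tests depend on movement. To explain your results, though, disability would have to be negligible on day 7 and substantial on day 21. After this injury, limping and hypersensitivity are normally well established within the first week, and motor function tends to plateau or improve by the third. Your day 7 rats therefore had a bad leg and still performed normally. Separate cohorts also exclude learning from repeated testing.

The measures themselves point the same way. A rat that simply walks less should enter both kinds of arm less often, whereas yours halved the proportion of entries into open arms. Poor footing could make an unwalled arm less attractive, but it should have done so on day 7 too. Likewise, the hindlimbs help support climbing, but water unloads the paw, and the early cohort managed the same task. Progressive muscle wasting could contribute a little, although it is unlikely to produce both a 50% rise in floating and selective avoidance of open arms. Closed-arm entries and swimming speed from your existing recordings would reveal any such late decline.

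I would read this as a delayed change in affective behaviour after nerve injury, with more anxiety-like avoidance and more passive coping, which the sham group separates from surgery itself. Physical disability alone is a poor explanation. Persistent pain is the likeliest driver, although establishing that specifically would require showing that pain relief prevents or reverses the changes.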